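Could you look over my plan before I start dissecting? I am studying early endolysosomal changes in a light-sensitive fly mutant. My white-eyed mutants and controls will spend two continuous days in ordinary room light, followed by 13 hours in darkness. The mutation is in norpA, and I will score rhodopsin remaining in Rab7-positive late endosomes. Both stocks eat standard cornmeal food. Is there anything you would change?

Most people would start with room light, and here that is right. Dim housing risks a false negative when the aim is to detect early Arl8 changes in white-eyed flies with a mild crumbs allele. That assay calls for 12-hour days at 2,100–2,500 lux with dark nights.

You are measuring rhodopsin retention in norpA, which room light can reveal on your schedule. Brighter lamps could add needless damage. Keep your exposure, process both genotypes together, check the rhabdomeres with phalloidin, and compare late-endosomal rhodopsin as planned.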